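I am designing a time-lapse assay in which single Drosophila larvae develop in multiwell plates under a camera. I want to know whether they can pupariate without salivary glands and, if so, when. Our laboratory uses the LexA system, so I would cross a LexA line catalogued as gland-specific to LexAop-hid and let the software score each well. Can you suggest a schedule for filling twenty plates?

Begin with a pilot, because wells without puparia could falsely suggest that glands are essential. The catalogued Gal4 gland drivers AB1, C147, T155 and 34B leave no larvae alive with hid, and your LexA line might do likewise.

Check its specificity with a reporter alone, then confirm gland loss and pupariation with hid plus reporter. Alongside, test third-chromosome, GawB-derived hsp70-Gal4 with the UAS equivalents, unheated, at 25°C on fresh yeast paste. It gives larvae without detectable glands that can pupariate. Fill your plates from whichever driver passes, using hsp70-Gal4 if LexA leaves no survivors.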